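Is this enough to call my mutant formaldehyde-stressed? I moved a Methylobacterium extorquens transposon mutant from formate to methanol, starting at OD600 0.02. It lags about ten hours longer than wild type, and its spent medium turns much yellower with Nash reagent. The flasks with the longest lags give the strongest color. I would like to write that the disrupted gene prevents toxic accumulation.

Formaldehyde reaches the medium when overloaded cells spill it, and also when cells with an ordinary pool lose metabolites too readily. The second kind can release several times the wild-type amount, lag, and remain fully viable. Your correlation fits either, so you need to look inside the cells.

Repeat at OD600 0.2 to get usable pellets, with wild type alongside and lanthanides matched. Every two to three hours, plate for colonies and promptly spin 5 mL at 16,000 × g. Save all the liquid for formaldehyde and formate assays. Bead-beat the pellet in a small, known volume of Tris-saline, cooling between rounds, and clarify it. Incubate 50 µL with 50 µL of 34 mM alkaline Purpald for 20 minutes, add a fixed volume of 33 mM periodate, and read at 550 nm against fresh standards. Multiply the concentration by resuspension volume over total cell volume.

Wild type spikes too, so compare whole curves. A higher internal peak with falling counts supports toxicity without proving it. Normal pools and counts, with elevated external formate as well, point toward carbon loss.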